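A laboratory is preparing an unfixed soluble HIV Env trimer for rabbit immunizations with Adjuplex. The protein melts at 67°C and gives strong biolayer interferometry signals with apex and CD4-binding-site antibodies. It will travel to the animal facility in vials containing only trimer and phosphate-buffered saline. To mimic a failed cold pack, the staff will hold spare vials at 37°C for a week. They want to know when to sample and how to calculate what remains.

Within the linear range, response R equals a constant times the concentration of intact epitope. Dividing cancels the constant, so retention = 100 × R(t)/R(0).

Sampling must match how quickly that concentration falls. With carbomer-lecithin adjuvant at 37°C, apex and CD4-binding-site signals can both vanish within three days despite a high melting temperature, which demands sampling within hours. These vials contain only protein and saline, so that cause is absent. Sample normally on days 0, 3 and 7, apply the formula to each antibody, and expect roughly 90% to remain.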